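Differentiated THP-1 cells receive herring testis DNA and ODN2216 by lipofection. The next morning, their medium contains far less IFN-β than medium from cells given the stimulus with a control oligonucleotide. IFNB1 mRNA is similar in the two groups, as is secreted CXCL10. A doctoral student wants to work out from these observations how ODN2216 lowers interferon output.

Most people would first test interferon secretion or the ELISA, reasoning that normal CXCL10 clears the ribosomes. Consider how the readings arise.

For each cytokine, output is roughly cell number × mRNA per cell × translation per message × the fraction released and detected. Translation per message differs between transcripts, so CXCL10 does not fix its value for IFNB1. After G-rich DNA transfection, CXCL10 can gain ribosomes while most messages lose them and viability falls.

The missing terms therefore need measuring. Check viability, include untreated cells, and use an equal mass of control oligonucleotide with thymines replacing the terminal guanines. At about eight hours, add 100 µg/ml cycloheximide and separate cytosolic lysates on 10–50% sucrose gradients. Because ribosome-laden messages sediment further, polysome loss at 254 nm indicates global shutdown.

Collect four fractions and add equal foreign RNA before extraction. Each cycle represents a doubling, so 2^(Ct_spike − Ct_target) gives abundance corrected for recovery. Dividing by the sum across fractions gives each transcript's distribution. IFNB1 shifting lighter while CXCL10 shifts heavier indicates selective escape.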